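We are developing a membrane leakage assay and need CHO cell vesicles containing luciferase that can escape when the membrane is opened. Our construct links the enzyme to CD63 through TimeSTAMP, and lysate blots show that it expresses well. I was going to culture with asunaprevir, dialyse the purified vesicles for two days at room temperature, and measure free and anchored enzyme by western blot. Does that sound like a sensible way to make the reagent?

Free enzyme ends up in vesicles when the fusion is sorted before it is cut, and NS3 seems slow enough to permit this unaided. Vesicles produced under inhibitor tend to remain uncut after its removal, so dialysis would probably leave your luciferase tethered.

Culture without asunaprevir, collect at roughly 48 hours, and treat cleavage as finished at purification. I am extrapolating from Cre in human cells, so blot equal particle numbers beside a 3 µM drug reference, before and after 24 hours at 37 °C. If free enzyme per particle is low, try a DnaB mini-intein linker.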